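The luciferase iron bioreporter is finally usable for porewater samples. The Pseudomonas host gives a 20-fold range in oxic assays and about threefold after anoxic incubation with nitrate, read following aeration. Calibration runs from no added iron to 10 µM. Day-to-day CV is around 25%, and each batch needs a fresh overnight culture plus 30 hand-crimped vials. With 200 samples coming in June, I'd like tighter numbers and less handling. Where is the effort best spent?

I'd put the effort into a chemical iron assay for all 200 samples and save the reporter for a subset. A threefold range with a 25% CV separates little more than low, medium and high, whereas ferrozine typically gives about 5% with no cultures or crimping.

Filter the porewater without exposing it to air, and acidify an aliquot immediately to about 0.1 M HCl. Use roughly 1 mM ferrozine with enough acetate or HEPES to buffer the acid, and read at 562 nm, with and without hydroxylamine reduction for total dissolved and ferrous iron. Include sample blanks for colour and a few spike recoveries. Plates work down to a couple of micromolar, and triplicates take about eight plates per measurement. Below that, use a long-path cuvette or ICP-MS, which is also better if you want other metals.

The reporter earns its place where the question is bioavailability. Choose 20 to 30 samples spanning the iron and organic carbon ranges, and look for departures from the chemistry. Collect separate, unacidified anoxic aliquots for this and run them promptly, because oxidation changes what the cells can access.

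If you need bioavailability for all 200, tackle the inoculum first, as it's the likeliest source of daily variation. Freeze one large, washed batch in single-use aliquots, fix the recovery time, and confirm that the response survives freezing. Next, replace the vials with 96-well plates in an anaerobic chamber, degassing the plastic for a couple of days beforehand. Without a chamber, screw caps with butyl septa at least remove the crimping. Keep the interval between aeration and reading identical, since luciferase needs oxygen, and normalise to cell density. Put standards and a common control on every plate, and run an iron-saturated partner for each sample to expose toxicity or quenching.

Before June, try ten real porewaters by both methods on three days. If the reporter's CV stays above about 15%, report its results as categories. On nitrate, P. aeruginosa without added iron can stall with little starvation response, which could narrow a range like yours. This varies between labs and may not apply to your host, so check that your lowest standards still grow, and calibrate only where they do.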